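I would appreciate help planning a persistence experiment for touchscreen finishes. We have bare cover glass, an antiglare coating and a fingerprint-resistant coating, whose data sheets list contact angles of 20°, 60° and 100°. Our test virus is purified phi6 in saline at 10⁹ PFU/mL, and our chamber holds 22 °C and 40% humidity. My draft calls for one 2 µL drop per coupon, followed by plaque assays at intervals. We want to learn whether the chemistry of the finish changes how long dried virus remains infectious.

Change the inoculation so that every finish starts with the same PFU per wetted area. Your drops would cover about 12, 5 and 2.5 mm², making the deposit on the fingerprint-resistant coating nearly five times as dense as that on bare glass. Denser deposits stay detectable longer, so you could see a severalfold survival difference that owes nothing to chemistry.

1. Photograph 2 µL of your saline beside a scale on each cleaned finish to get the real footprints.
2. Work out density as concentration × volume / wetted area. The size of the coupon plays no part.
3. Pick one target several logs above detection, such as 10⁴ PFU/mm². Ideally, spread the same dose and volume over the same marked area on every finish, and watch that it neither pulls back nor runs over. If that fails, use concentration = target density × footprint / drop volume. The footprints above would need 6 × 10⁷, 2.5 × 10⁷ and 1.25 × 10⁷ PFU/mL. Total doses and drying times will then differ, so report both.
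4. Run every finish at 10³ PFU/mm² too, which shows how much density matters in your hands.
5. Keep the chamber steady and sample from deposition until plaques are undetectable. Fit log titer against log time, omitting time zero and allowing curvature. Report when each fit crosses one common detection limit, with confidence intervals.
6. Plot log survival time against log density. If the finishes share a curve, density probably explains their ranking. Gaps at matched density suggest another effect of the finish. On bare glass, also check that twice the dose over twice the area gives similar survival.

Purified virus in saline on plain and coated glass is where this approach is best supported. Even there, density has not been fully separated from drying speed, and your results may not extend to screens soiled by fingers.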